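A selection for self-cleaving DNA is meant to recover catalysts, by collecting shortened strands from a gel. Unfortunately, carried-over salt can fold intact guanine-rich strands so tightly that they run with the cut ones. You then enrich molecules that never cleaved.

Now take beer brewed from infected malt. One marker weighs exactly what the plant compound coumaroylserotonin weighs, but has an oxygen in a different place. A method built around the familiar compound can miss it. Both investigators have let one measurement settle an identity.

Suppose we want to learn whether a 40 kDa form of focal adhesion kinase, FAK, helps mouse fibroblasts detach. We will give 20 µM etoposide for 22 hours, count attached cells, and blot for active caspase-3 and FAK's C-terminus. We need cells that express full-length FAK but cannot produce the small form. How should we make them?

Notice that we know our target only as a band, which could hold anything of suitable size, and we will tend to assume the familiar thing. A caspase fragment is our cut DNA, our coumaroylserotonin. The impostor is FAK-related non-kinase, FRNK. Mutate the caspase sites and it remains, so unchanged detachment would tell us nothing about its role.

Here is what no analogy could tell you. Etoposide induces FRNK transcription from an internal promoter, while FAK is lost independently. Seeing one band replace the other proves no cleavage, however active the caspases are.

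So first treat cells with an upstream FAK exon disrupted and the FRNK unit intact. If the band appears, it needs no parent. Then, in normal cells, delete the FRNK-specific noncoding region. Verify that the band vanishes and FAK expression is preserved, and use those cells to measure detachment.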